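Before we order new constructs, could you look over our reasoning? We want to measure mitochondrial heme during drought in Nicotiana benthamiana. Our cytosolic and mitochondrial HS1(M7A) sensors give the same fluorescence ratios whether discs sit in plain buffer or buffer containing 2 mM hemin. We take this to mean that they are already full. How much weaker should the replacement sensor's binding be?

Hold the order, because you have not shown saturation. Hemin without surfactant can leave even cytosolic readings flat, probably from poor entry. Instead, treat separate discs for 24 hours with 0.5–2 mM 5-aminolevulinic acid in darkness to boost heme synthesis, or 125–500 µM gabaculine to suppress it. If EGFP/mKATE2 drops with the former and climbs with the latter, your sensors have room to respond. Expect this in mitochondria, cytosol and plastids, but scarcely in nuclei. Findings differ among groups, so retest hemin alongside, with matched mocks.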